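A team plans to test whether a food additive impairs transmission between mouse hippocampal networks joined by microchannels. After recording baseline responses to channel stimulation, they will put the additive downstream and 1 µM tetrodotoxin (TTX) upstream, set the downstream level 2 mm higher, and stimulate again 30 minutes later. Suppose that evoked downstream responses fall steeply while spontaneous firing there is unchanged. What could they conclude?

Model answer: Besides the test compound, the design introduces a background treatment capable of producing the very effect being sought. Only its location is supposed to prevent that. When such an agent sits next to the pathway under test, a small failure of containment can imitate a positive result, while controls that bypass the pathway look healthy.

TTX is that agent, the channel axons are the pathway, and spontaneous firing is the control that bypasses them. In this system, upstream TTX alone eliminates around nine tenths of evoked responses and leaves spontaneous downstream activity normal. The likely explanation is that it reaches the stimulated axons against the flow. The supposed result therefore says nothing about whether the additive impairs transmission, although it looks temptingly like selective damage to incoming connections.

The team should silence the upstream network at its excitatory synapses, leaving the axons able to carry spikes. They should substitute CPP and CNQX, each at 50 µM, retain the height difference, and let 20 minutes pass. Spike counts 10–300 ms after each pulse should then show responses lost upstream and preserved downstream. Only with that baseline established should they introduce the additive, comparing it with a vehicle exchange under the same upstream synaptic blockade.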